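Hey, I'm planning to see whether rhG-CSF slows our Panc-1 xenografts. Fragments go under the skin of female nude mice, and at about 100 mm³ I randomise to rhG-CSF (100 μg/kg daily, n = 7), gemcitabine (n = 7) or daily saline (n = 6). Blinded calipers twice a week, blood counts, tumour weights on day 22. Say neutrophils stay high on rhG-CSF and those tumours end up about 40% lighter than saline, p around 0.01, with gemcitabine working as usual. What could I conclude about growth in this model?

Let's ask what else could give us tumours that are 40% lighter. Could it be a quirk of Panc-1? It could be specific to that line, but every arm carries the same line and we randomise established tumours, so that can't create the difference. It only limits how far we generalise, and our question is about this model.

Could the mice simply be too unwell to grow tumours? That would take substantial wasting, which is unlikely at this generally well-tolerated dose and would show in body weights. Daily saline matches the handling, while sustained neutrophilia tells us the human protein stayed active. Gemcitabine shows that the experiment can detect growth inhibition.

So, with the blinded caliper curves agreeing with the weights, we can conclude that rhG-CSF at 100 μg/kg daily slows subcutaneous Panc-1 xenograft growth in female nude mice, giving about 40% less tumour mass by day 22. With groups of seven and six, the exact size of that effect is approximate. We haven't shown that neutrophils cause it, which would need a depletion experiment, or that it extends to other lines, immunocompetent hosts or patients.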